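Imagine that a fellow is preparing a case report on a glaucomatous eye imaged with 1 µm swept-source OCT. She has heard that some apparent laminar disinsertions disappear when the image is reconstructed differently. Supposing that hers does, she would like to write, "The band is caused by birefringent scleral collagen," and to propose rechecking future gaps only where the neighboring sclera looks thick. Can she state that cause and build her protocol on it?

What happens when such a gap disappears?

The tissue was returning light all along, but polarization-dependent detection missed it. This can create a dark band on multiple B-scans and en face. With two orthogonal channels and balanced reference powers, she should first find the band in |E1 + E2|². If the same spot fills in on the polarization-independent image, |E1|² + |E2|², it is an artifact.

Can she name scleral collagen as the cause?

She can call it the likely source. The disappearance shows that polarization matters, but it does not identify which tissue altered the light, and other birefringent tissue along the beam could be responsible. She should write, "The band was a polarization artifact, probably arising from scleral collagen."

Should scleral thickness decide which gaps get rechecked?

No, because that rule rests on an unproven cause, whereas the reconstruction works whichever tissue is responsible. Her protocol should test every candidate, accept only those that persist without a vessel shadow, and report the untested ones as suspected, with birefringence artifact not excluded.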